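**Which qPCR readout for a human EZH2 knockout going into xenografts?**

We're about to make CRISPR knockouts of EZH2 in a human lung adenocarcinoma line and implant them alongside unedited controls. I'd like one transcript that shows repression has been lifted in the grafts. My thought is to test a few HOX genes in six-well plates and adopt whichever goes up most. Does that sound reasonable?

**Best answer**

Let the grafts have a say in the choice. In KRAS G12D, Trp53-null mouse lung adenocarcinoma, deleting Ezh2 raises Hox genes in monolayers while they stay silent in tumoroids and tumors. Foxp2 goes up in all three. Whether plates and tumors agree for human cells is unsettled, so don't assume your best HOX gene will respond in a graft. You could end up doubting a perfectly good knockout.

Verify the knockout independently, then collect four kinds of RNA: control and null cells from culture, and control and null human cells freshly sorted from your first grafts. Run RT-qPCR for several HOX genes and FOXP2. Calculate null relative to control separately for the plates and the grafts, and look for a transcript that increases in both.

FOXP2 is the likeliest to pass, because its mRNA also rises when human lung cancer lines are treated with EZH2 inhibitors. Add FOXP2 primers to your order, and once it rises in both comparisons, adopt it as the readout for the remaining grafts.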